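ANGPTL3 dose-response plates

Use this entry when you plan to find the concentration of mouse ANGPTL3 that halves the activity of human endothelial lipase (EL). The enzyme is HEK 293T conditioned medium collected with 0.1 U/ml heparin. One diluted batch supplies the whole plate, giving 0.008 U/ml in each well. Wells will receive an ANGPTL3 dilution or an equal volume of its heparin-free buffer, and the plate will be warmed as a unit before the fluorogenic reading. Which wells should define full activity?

The usual choice is the buffer wells, and its weakness is that any extra decay in the treated wells gets counted as inhibition. That matters when treated wells contain more heparin or stay warm longer. At 1 U/ml, heparin takes roughly 40% off the half-life of this enzyme at 37°C and also blocks ANGPTL3.

Here, one batch supplies every well and the plate has a single incubation. The buffer wells already share the samples' heparin and time at temperature, so they are the correct baseline.

1. Keep the diluted enzyme cool during setup. It decays much more slowly at 4°C or 22°C than at 37°C.

2. Dispense equal amounts into all reaction wells, keeping heparin at 0.008 U/ml. This level leaves ANGPTL3 inhibition intact. Whether it alters half-life is not established, but any such effect is common to the whole plate.

3. Add the ANGPTL3 series and the buffer in equal volumes, with replicates. This leaves inhibitor concentration as the only intended difference.

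4. Preincubate for 30 minutes at 37°C. Accept the resulting loss of signal, because inhibition is markedly weaker at the cooler temperatures.

5. Add substrate in a consistent order and measure initial slopes. Subtract the slope of an enzyme-free blank so that background fluorescence changes do not count as activity.

6. Calculate 1 − (slope with ANGPTL3 / mean slope with buffer) at each dose. Decay shared by the two sets of wells cancels in this ratio.

7. Plot inhibition against concentration and fit the curve. A separate heparin-only group would merely duplicate the buffer wells, so define those as 100% activity and report the concentration that brings activity to 50%.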